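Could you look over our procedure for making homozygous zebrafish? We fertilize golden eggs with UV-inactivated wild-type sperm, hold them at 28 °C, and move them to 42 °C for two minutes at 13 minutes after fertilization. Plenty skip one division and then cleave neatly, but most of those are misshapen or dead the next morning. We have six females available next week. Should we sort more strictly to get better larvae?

Your 13-minute start heats the eggs while the pronuclei are converging, a stage that tolerates heat poorly. Stricter sorting is unlikely to solve this, because an embryo can double its genome and cleave neatly despite lasting damage. Move the start to about 18 minutes, when fusion is finishing and mitosis has not begun.

1. Locate that brief gap in your stock. Fix unheated embryos every two minutes from 10 to 30 minutes, and stain DNA, α-tubulin and γ-tubulin.
2. Divide each clutch among starts two minutes apart around the gap, with 13 and 22 minutes for comparison. Transfer them in mesh-bottomed tubes.
3. Keep clean one-cell and two-cell stalls.
4. Count eggs treated, clean stalls, normal embryos at one day, and inflated swim bladders at five to seven days.
5. Check for golden pigmentation and 50 chromosomes.

The evidence for better larvae at 18 minutes is limited and does not establish more larvae per egg. Divide your final count by eggs treated before changing the protocol permanently.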